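Anyone mapping DNA methylation by nanopore sequencing might assume that discarding doubtful calls thins the data evenly. In fact, once a minimum count per site is imposed, losses cluster in regions such as promoters, probably because some sites are nearly always hard to read. Average coverage conceals this.

Builders of three-dimensional genome models likewise expect little harm from ignoring infrequent contacts between chromosomes. Collectively, however, those contacts fix each chromosome's place in the model, so positions go wrong while local folding looks fine. In both cases the rejected data have something in common, and the result is bent by their absence.

Users of our annotation service should consider the following request.

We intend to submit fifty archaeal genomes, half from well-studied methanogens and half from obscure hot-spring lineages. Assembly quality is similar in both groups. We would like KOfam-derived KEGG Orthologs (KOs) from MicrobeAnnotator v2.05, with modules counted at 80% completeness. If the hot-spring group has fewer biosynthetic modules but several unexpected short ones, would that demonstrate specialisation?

This plan also filters by score before anyone examines the rejects, so its losses need not be even. Divergent hot-spring proteins could drop out together, like promoter sites, and many small omissions could distort the overall picture, like the missing contacts. We would suspect understated biosynthesis.

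The unexpected modules raise a different issue, peculiar to the program. Where a profile has no bit score threshold, MicrobeAnnotator accepts any hit at all. Loosening alone is therefore no cure.

Remove those KOs, or rescore them against the lowest score of each profile's founding sequences. From unfiltered results, rescue an unannotated protein only when all hits with e-values up to 1e-5 and at least half the threshold score identify a single KO. Because these settings come from bacteria, recalculate the group difference and inspect alignments, domains and gene neighbourhoods for the calls on which it rests.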